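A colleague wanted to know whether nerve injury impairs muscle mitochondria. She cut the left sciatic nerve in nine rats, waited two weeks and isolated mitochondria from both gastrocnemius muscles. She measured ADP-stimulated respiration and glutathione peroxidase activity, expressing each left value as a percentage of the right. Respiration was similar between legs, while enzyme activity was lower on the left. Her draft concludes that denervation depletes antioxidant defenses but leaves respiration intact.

**Review**

Both conclusions assume that the right leg stayed normal, although it bears altered loads and shares the injured rat's circulation. What she measured is:

Denervated − opposite = (denervated − sham) − (opposite − sham).

A respiratory decline in both legs would cancel. A compensatory enzyme rise on the right would look like depletion on the left.

Kidneys illustrate the risk. After 14 days of unilateral ureteral obstruction, the unobstructed kidney can have substantially impaired mitochondria and raised antioxidant enzymes. Whether these muscles behave similarly needs its own check.

She should repeat the experiment with concurrent sham rats whose nerves are exposed but left intact. All three muscle groups should be processed together at equal protein concentration, with respiration tested on both pyruvate plus malate and succinate plus rotenone. Each endpoint needs all three contrasts with confidence intervals, pairing legs within rats. The opposite leg counts as normal only where its interval against sham excludes a meaningful change.

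Until then, her draft should describe differences between legs and drop "depletes" and "intact."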